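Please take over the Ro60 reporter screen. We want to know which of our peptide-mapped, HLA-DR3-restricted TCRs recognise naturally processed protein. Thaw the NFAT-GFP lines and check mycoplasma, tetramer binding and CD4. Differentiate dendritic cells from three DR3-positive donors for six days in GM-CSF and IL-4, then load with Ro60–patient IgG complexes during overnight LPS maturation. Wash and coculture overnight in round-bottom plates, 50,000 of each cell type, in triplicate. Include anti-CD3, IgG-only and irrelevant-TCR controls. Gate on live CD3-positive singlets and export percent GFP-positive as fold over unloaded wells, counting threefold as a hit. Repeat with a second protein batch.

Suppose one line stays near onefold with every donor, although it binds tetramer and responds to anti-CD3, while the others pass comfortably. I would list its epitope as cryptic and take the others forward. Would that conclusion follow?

A result near onefold means only that loaded and unloaded wells look alike, so both deserve examination. Tetramer binding and the anti-CD3 response make a missing receptor or broken reporter unlikely, although neither establishes sensitivity to small amounts of presented peptide. The successful lines show that uptake, LPS maturation and DR3 presentation work in general. Three donors and a second protein batch make an individual donor or preparation a weak explanation.

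The patient IgG, however, does more than deliver Ro60 to Fc receptors. Antibodies can remain bound in endosomes, shielding nearby sequence from proteases and changing which fragments reach DR3. They can suppress one epitope while enhancing others, so the passing lines cannot vouch for the failing one. The same IgG would impose the same bias with every donor and protein batch, and the IgG-only control would not reveal it. An epitope readily produced from free Ro60 could therefore appear cryptic.

The dendritic cells are also more than a neutral presenting surface. They contain their own Ro60, and cells dying during six days of culture supply more to their neighbours. If this epitope is already presented from that source, the line could be activated in unloaded wells and gain little from loading. Dividing by that baseline would then discard a receptor that recognises naturally processed protein particularly well. The IgG-only wells share this background, and an irrelevant TCR would not respond to it.

The cryptic label therefore does not yet follow. The risk of misclassification is quite clear, though its cause in this line remains uncertain. Take the passing lines forward, but make two changes before classifying this one. First, examine raw percent GFP on unloaded cells, with and without HLA-DR blockade, to detect existing presentation. Second, compare the complexes with antibody-free Ro60, using titrated mapped peptide as the positive reference. Only a quiet baseline, a sensitive peptide response and failure with both protein forms would support calling the epitope cryptic in these cells.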